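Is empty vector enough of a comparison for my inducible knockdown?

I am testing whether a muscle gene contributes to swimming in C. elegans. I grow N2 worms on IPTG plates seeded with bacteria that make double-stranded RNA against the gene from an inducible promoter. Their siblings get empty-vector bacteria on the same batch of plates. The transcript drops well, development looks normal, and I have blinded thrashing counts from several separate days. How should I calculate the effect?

The standard calculation divides the knockdown value by the control value, and its weak point is that it assumes the control animals are normal. That can fail when an organism's only copy of a gene has been put under a regulatable promoter. Such a strain may be partly defective with the switch fully on, despite ordinary growth and transcript levels, so switching it off understates the gene's role. It needs comparing with wild type and with an add-back carrying the gene under its own promoter.

Your inducible promoter, however, is in the food. The worms are N2, with the target gene and its regulation intact, so your empty-vector group already supplies the wild-type baseline.

Use the standard calculation. Divide mean thrashing on the knockdown plates by the matching control mean for each day, then give the average ratio and its confidence interval, with days as the replicates. Check that your RNA fragment does not also match related genes, and describe the result as a knockdown effect, because residual protein may support some function.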